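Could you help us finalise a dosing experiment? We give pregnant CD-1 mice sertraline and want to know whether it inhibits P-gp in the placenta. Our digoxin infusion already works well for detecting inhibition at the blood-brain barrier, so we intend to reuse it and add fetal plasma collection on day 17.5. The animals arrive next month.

Your probe was validated in brain, and that does not carry over. In mouse placenta, gap junctions bridge the two syncytial layers on either side of P-gp, apparently letting slender, poorly permeable digoxin go around it. Real inhibition could look like nothing.

Use paclitaxel, which is wider and lipophilic, starting at 3 µg/h subcutaneously for 48 hours. Confirm steady state. Determine free fractions by equilibrium dialysis in each arm, then compare free fetal concentration divided by free maternal concentration. Evidence for the bypass is indirect, so include a known inhibitor to demonstrate sensitivity.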